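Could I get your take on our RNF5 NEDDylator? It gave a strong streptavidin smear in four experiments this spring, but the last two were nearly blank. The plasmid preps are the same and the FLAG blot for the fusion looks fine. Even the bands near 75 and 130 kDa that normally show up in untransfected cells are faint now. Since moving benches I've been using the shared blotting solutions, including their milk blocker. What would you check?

I'd suspect the milk, whose biotin competes for streptavidin. Those 75 and 130 kDa bands are endogenous biotinylated carboxylases, so their fading points to detection, and your NEDDylator is probably fine.

Run leftover lysate in duplicate, ideally alongside a spring sample. Block half the membrane in milk and half in 3% BSA in fresh TBST, then probe with streptavidin-HRP at your usual dilution in the matching blocker.

- If BSA restores the bands, use it for both steps from now on.
- If both halves recover, suspect the shared buffer, particularly azide, which inhibits HRP.
- If both stay faint, try fresh streptavidin-HRP and ECL, and check transfer with Ponceau.

You may also rescue the two blank membranes by washing thoroughly, reblocking in BSA and reprobing.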